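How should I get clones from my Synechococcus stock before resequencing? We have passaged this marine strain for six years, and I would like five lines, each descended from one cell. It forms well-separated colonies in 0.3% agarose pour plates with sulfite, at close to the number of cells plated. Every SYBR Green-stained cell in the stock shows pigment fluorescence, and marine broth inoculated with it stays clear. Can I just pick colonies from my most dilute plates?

Yes, pick them from the pour plates.

Those plates cause trouble when a culture also contains heterotrophic bacteria. These probably swim through the soft agarose to the cyanobacteria, so even a well-separated colony can be mixed. In that case you would dry dilute drops onto a 0.2 µm filter over agarose containing live helper bacteria, which gives chemical support while keeping contaminants from moving.

But all your stained cells are pigmented and your broth stays clear, so there is no sign of anything that could invade a colony. Your strain also plates efficiently without help. A filter and helpers would add work without improving the clones.

Choose plates with widely spaced colonies, lift each colony with a fresh sterile tip, and put it in about 200 µL of your normal medium. Take more than five, since some may not survive the transfer. Grow them at the usual light and temperature, and plate once more if the parent tends to clump. After scaling up, repeat your stain and broth checks to catch anything introduced during handling.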